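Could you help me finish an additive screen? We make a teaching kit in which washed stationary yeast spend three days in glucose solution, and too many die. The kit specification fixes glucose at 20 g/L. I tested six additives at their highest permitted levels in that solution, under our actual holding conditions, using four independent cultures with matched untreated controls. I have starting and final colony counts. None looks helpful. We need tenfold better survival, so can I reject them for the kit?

Yes, provided your confidence intervals exclude the improvement you need.

A negative at 20 g/L can mislead when the question is whether a compound protects against glucose death at all. That dose lies well beyond the start of maximal killing, and it can hide rescue that would appear near 1.8 g/L. Your specification fixes the concentration, however, and you tested exactly that. An additive that worked only in weaker sugar would not help the kit, so a glucose titration would not change your decision.

Analyze the counts you have. Correct for dilution, check that the plates were countable, and divide each final count by its starting count to get S. Within each culture, calculate log10(S_additive / S_untreated). Average the four values for each additive and calculate a 95% t interval.

Tenfold improvement corresponds to a value of 1. Reject additives whose upper limit falls below 1, and repeat any whose interval includes it. Record the rejected ones as failing to meet the survival target at 20 g/L glucose.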